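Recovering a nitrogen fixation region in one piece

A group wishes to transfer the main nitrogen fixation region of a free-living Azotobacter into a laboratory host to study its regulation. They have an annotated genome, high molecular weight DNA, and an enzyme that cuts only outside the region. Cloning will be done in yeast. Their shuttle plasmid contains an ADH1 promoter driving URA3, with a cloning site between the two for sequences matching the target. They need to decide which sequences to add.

Give the plasmid about 1 kb of homology to each end of the target, and put these arms around the complete promoter–URA3 unit. The existing cloning site is tempting, but URA3 expression tolerates an insertion of only some 130 bp there. That restricts each targeting sequence to around 50 bp, which sometimes captures nothing.

Set the boundaries wide enough to retain the promoters of the outermost genes, while staying inside the restriction fragment. Insert the left arm upstream of the ADH1 promoter and the right arm downstream of URA3, both facing as they do in the chromosome. Leave just a short linker with a unique site between promoter and gene, and cut there before transformation.

Select for the backbone marker in the presence of 1 mg/ml 5-fluoroorotic acid. This compound kills yeast that have merely resealed the plasmid and so express URA3. Cells that have exchanged the unit for bacterial DNA are spared.

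Support for the design is narrow and comes from Streptomyces, so confirm candidates by PCR and restriction mapping. Short sequences remain an option when economy outweighs success at the first attempt.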